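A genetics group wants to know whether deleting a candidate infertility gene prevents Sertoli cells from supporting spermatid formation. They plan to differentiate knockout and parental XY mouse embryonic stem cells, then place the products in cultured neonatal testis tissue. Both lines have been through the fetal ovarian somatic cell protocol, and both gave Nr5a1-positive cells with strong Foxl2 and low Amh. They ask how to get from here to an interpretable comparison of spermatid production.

Spermatid production can reveal a Sertoli defect only if the parental graft contains Sertoli-like cells. The present cells are ovarian-like, so both grafts could fail regardless of the deletion.

Consider how that identity arises. Early CHIR99021 activates WNT and induces Nr5a1, so it must remain. Later, WNT favors ovarian fate, although whether CHIR99021 itself has a lingering effect is unproven. The intervention therefore belongs after early induction, and it should oppose WNT. The same reasoning might seem to exclude BMP4, which is pro-ovarian in embryos, but WNT inhibition suffices with BMP4 present.

It follows that both lines should receive **20 μM IWR1 on day 4 after aggregation, with BMP4 maintained at 20 ng/mL and FGF9 at 2 ng/mL**, preferably in 10% KnockOut Serum Replacement. Near day 8, isolate Nr5a1-high, Sox9-high, PDGFRα-negative cells and verify AMH expression.

Then inject equal numbers into neonatal tubules, selectively ablate resident Sertoli cells and culture for five to seven weeks. Compare spermatids in donor-lined tubules, as mature sperm are not expected. Functional support for this approach is narrow, so confirm that parental grafts work before blaming the gene.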